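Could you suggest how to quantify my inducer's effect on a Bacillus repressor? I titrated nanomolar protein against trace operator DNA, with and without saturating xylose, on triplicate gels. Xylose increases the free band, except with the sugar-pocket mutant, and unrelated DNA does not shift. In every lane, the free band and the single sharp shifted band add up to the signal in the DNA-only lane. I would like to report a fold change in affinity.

Free probe misleads when a ligand rescues DNA from precipitate, which shows up as signal stuck in wells or missing altogether. Your two bands contain the whole input, so the DNA freed by xylose comes from soluble, specific complex. Go ahead with the standard analysis. Calculate fraction bound as shifted/(shifted + free), and fit each titration to [P]/(Kd + [P]), where [P] is protein concentration and the probe is well below Kd. Report Kd with xylose divided by Kd without, with uncertainty from your triplicates.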